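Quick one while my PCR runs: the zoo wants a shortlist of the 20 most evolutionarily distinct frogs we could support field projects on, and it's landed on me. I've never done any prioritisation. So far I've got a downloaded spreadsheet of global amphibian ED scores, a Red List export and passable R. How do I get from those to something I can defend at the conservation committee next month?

I'd use the EDGE approach, which combines evolutionary distinctiveness with extinction risk and gives you a published method to cite. First confirm that the zoo wants threatened species, since ED alone will also select ancient but secure frogs.

Check ZSL's current EDGE amphibian list, because filtering it to frogs may do most of the job. It uses the newer EDGE2 method, so don't mix its scores with your own.

To use your files, filter to Anura and join by scientific name. Run dplyr's anti_join to find mismatches and resolve them with Amphibian Species of the World. Assuming your spreadsheet holds original ED scores, calculate log(1 + ED) + GE * log(2), with GE running from 0 for Least Concern to 4 for Critically Endangered. Keep Vulnerable, Endangered and Critically Endangered species, and list highly distinct Data Deficient frogs separately as survey candidates.

Flag ED scores that were imputed for frogs missing from the tree, as these can run high or low depending on the method. The bias isn't consistent, so check them against ZSL's ranking or published divergence dates before they win or lose a place, and list any you can't verify as unresolved.

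Take the top 40 and screen for a local partner, safe access, a tractable threat, existing funding and recent sightings, as some may already be extinct. Then shift each candidate's threat category by one step to see which choices hold up.

Give the committee 20 species and five reserves, each with its ED, category and a sentence on what support would achieve. Record your data versions and reasons for exclusions, since someone will ask about a missing favourite.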